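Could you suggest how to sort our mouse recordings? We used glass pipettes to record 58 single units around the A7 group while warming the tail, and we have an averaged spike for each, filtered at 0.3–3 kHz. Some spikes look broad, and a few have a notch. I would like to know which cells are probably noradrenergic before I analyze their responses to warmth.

Sort them by how late the trough falls relative to the first phase. Noradrenergic spikes can lack a notch, and ordinary spikes can be equally broad.

Turn each main peak upward. From spike onset, measure D2 to the zero crossing after the peak and D3 to the following trough. Divide D3 by D2, and treat cells above about 1.7 as candidates to check against histology.

That cutoff rests on limited rat evidence, so plot a histogram of your mouse ratios and move it to the gap. If there is no gap, leave the cells unsplit.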